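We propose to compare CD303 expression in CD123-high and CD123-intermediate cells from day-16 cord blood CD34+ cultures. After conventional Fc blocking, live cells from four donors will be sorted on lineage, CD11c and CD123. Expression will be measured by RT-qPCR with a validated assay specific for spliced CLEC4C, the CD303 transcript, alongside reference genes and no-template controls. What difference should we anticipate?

Genomic DNA is the obvious concern, but a splice-specific assay answers it. I paused instead over seeing CD303 assessed in these subsets with a leave-it-out control, since such controls can let a reagent's incidental effects pose as specific signal. In flow cytometry, intermediate cells can retain CD303 antibody, probably through CD64, despite conventional blocking. An antibody-free control cannot expose this, whereas adding human IgG with a commercial Fc blocker nearly abolishes it.

That error requires bound CD303 antibody to supply the signal, and this proposal uses none. Capturing antibody on a cell's surface cannot yield a PCR product.

Expect abundant transcript in CD123-high cells and little in intermediate cells. I support running the sort and assay as written.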